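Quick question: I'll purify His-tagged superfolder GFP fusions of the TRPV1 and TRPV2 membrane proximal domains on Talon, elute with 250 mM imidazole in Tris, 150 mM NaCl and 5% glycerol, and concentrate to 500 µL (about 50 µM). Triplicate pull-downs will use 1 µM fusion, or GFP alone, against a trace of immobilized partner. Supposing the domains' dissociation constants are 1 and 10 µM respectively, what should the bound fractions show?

Let's put the binding equation on the board. With only a trace of partner, the free fusion stays at about 1 µM, and occupancy is concentration divided by concentration plus Kd. We get 1/2 for TRPV1 and 1/11 for TRPV2. Those are fractions of the partner occupied, and nearly all the fusion stays in solution.

Pull-downs were developed for soluble proteins in fairly long-lived complexes, so we should ask whether ours qualify. These domains normally sit beside a membrane and could be sticky on their own. But superfolder GFP helps solubility, 50 µM is only around 2 mg/mL, and we assay fiftyfold below that. Aggregation is unlikely to dominate, and a spin before use removes any precipitate.

What about the elution buffer? Concentrating the protein doesn't remove imidazole, but diluting it fiftyfold leaves about 5 mM, with 0.1% glycerol carried over. That is too little to disturb a typical interaction. We just need the partner attached by something other than metal affinity, since a metal resin would capture our His-tagged proteins directly.

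Complex lifetime matters more. Micromolar complexes often dissociate in seconds or less, so washing lowers recovery, usually more for the weaker binder. That should preserve the order while widening the gap, although long washes could empty both. We should separate the beads quickly with minimal washing, or read their fluorescence while they are still in the binding mixture.

So we expect TRPV1 to give the strongest bound signal, TRPV2 a much weaker one, and GFP alone only background. At equilibrium, partner occupancy is about 50% versus 9%, a 5.5-fold difference for the tenfold difference in Kd. Washed beads will hold less than that, with TRPV2 possibly near background, so we shouldn't calculate dissociation constants from washed samples.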